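A piece of DNA just twenty base pairs long should race down a detergent gel. Bind it to the protein p53, fix mildly, run the gel cold, and some stays high up with the protein, although the fixative hardly reacts with such DNA. We don't know whether it is bonded or caged.

Now take a pigmented rat eye, soaked briefly in formalin so that its layers separate cleanly. You would expect a drug inside to leach away, yet for the drugs examined little does, again for unknown reasons. The chemistry differs, but both times the thing we want stays put through a treatment expected to remove it.

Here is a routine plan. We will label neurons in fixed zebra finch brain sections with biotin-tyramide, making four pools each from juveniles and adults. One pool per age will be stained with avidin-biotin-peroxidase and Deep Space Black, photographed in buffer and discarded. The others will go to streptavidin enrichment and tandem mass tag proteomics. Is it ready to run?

Notice that material is thrown out after processing, without anyone asking whether its signal remains. Securely held signals frequently do. Biotin is our DNA or our drug, and staining is our gel or formalin bath. The difference is that we fear masking, where they feared escape, so our remedy must uncover the tag. If it can, this plan accepts standard errors about 15% larger than necessary.

In mouse brain, such stained sections remain good replicates after hot SDS lysis, which probably denatures avidin. For finches that is a suspicion, so amend the plan to test it. Keep the photographed pools. Sonicate all eight separately in buffered 4% SDS and 1% deoxycholate, heat at 99 °C for an hour, and give each its own channel. Count the stained pools as replicates if they cluster with their age groups and stay within the scatter of the unstained ones.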